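A repaired control is supposed to show that a viral mutant's behaviour comes from one altered gene. However, separately propagated stocks acquire differences elsewhere, which can create or conceal an effect even when that gene checks out. Any comparison between lineages measures everything that separates them.

**Worked case**

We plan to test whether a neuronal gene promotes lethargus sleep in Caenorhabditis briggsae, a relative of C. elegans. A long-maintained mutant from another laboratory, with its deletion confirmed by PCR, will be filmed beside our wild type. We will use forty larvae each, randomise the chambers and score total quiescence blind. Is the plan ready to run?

These worms, like the viral pair, have separate histories and one verified locus. Our wild type stands where the repaired virus stood, and any other difference will be credited to the deletion, however many larvae we film.

The error could run either way, but C. elegans shows how a sleep gene could be missed. Its stock-center ceh-17(np1) strain carries fln-2(ot611), and this or another variant hides a quiescence deficit that outcrossing reveals. For C. briggsae, that is only grounds for checking.

First, therefore, backcross to the control strain, genotyping for the deletion along the way. In C. elegans, one would also confirm loss of ot611. Record wild type, original and outcrossed mutants together. Finally, test whether longer motion bouts precede longer sleep bouts, which exposes the ceh-17 defect in both backgrounds.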